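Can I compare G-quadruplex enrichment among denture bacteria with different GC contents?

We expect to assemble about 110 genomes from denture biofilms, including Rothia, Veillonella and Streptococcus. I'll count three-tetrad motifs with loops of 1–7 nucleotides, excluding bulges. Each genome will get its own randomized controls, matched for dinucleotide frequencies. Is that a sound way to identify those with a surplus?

It handles overall composition, but expect roughly 80% of your positives to go away under controls that also match composition in each 1-kb window. That is the pattern in oral bacteria.

Generate both kinds of control, using one dinucleotide-preserving shuffler on entire contigs and on separate 1-kb segments. Try 10–50 replicates each. Search them as you do the originals, then test observed against mean counts with a one-sided Poisson test and Benjamini–Hochberg adjustment across genomes.

As for the cause, motifs become much more probable as guanine content increases, so whole-contig mixing probably depresses the expectation by diluting G-rich regions. The evidence for this is incomplete. Those regions could be broadly G-rich DNA that throws up motifs by chance, or they could consist of repeats and motif clusters. Comparing the controls won't decide between these, and losing significance doesn't prove the first.

You don't need to settle the cause to proceed, because both possibilities call for the same analysis. Show the two results side by side, and flag recurring motifs in every genome with a surplus.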